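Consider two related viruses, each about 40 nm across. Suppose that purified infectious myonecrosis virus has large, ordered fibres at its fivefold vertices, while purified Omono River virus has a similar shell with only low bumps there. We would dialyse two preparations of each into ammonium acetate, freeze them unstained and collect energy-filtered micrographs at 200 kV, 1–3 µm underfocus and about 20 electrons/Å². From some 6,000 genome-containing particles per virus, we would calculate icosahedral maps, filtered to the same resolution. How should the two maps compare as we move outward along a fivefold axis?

We would expect the two maps to look alike through the packaged genome and the capsid shell, then diverge at the outer surface. Infectious myonecrosis virus should show a prominent column of density continuing outward, whereas Omono River virus should show a low bump followed by solvent.

Averaging could undo this contrast if the fibres were very flexible or missing from most vertices, but they are ordered and present on the purified particles. A fibre lacking fivefold symmetry would have its details smeared around the axis, yet its mass would remain there. Ammonium acetate is a mild buffer, and unstained freezing avoids drying damage. Some 6,000 particles, each contributing 60 asymmetric units, are ample for a feature this large, and filtering to the same resolution makes the comparison fair.

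The straightforward expectation therefore holds. We should see similar shell density in both maps, followed by a strong protrusion extending well beyond the shell in infectious myonecrosis virus, where the Omono River virus density has already fallen to background.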